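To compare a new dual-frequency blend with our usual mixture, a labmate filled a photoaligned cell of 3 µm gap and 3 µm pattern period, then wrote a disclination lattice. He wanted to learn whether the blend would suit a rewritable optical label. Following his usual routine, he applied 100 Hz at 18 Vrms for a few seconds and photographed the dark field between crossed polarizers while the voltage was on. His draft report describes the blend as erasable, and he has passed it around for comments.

The photograph shows only that most of the director stood upright. The lattice is protected by an energy barrier and may partly grow back once the field is removed, even after 18 Vrms. Crossed polarizers can also conceal lines in so fine a pattern.

He should redo the erasure with a step that attacks the lines themselves. After measuring the blend's crossover at the working temperature, he should start above it at about 8 Vrms and lower the frequency through it over tens of seconds, keeping the amplitude fixed. The director fluctuates strongly in that region, which destabilizes the lattice. Surviving lines call for a slower sweep or slightly more voltage. He should then stay below crossover until the cell is mostly vertical and clear, and cut the drive.

The report needs images of the relaxed, unpowered cell, including some without polarizers. Occasional boundaries between shifted domains are tolerable, whereas remnants of lattice count as failure. Success in a new blend is not assured, so he should repeat the cycle before calling it erasable.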